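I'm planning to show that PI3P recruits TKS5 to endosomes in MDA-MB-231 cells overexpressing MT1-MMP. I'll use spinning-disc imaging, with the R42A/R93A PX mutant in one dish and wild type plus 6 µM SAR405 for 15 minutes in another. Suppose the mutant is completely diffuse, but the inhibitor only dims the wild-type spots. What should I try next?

**Best answer**

You're expecting a mutation to equal the removal of one ligand. But residues grouped under one label can serve different ends, and changing them together makes the labelled activity seem indispensable. With TDP43, stripping aromatic residues from its disordered segments blocks droplets and harms splicing, although two of them support splicing independently of droplets.

Your mutant likewise loses MT1-MMP association along with lipid binding. Using it as the benchmark could make you discard a correct inhibitor result.

Split the mutant. R42A lacks detectable lipid binding but still associates with MT1-MMP and mostly stays on endosomes. R93A binds lipid fairly well but loses both partner and location. Confirm this by lipid strips and co-immunoprecipitation, then compare the inhibitor's effect with R42A's, measuring intensity within segmented endosomes.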